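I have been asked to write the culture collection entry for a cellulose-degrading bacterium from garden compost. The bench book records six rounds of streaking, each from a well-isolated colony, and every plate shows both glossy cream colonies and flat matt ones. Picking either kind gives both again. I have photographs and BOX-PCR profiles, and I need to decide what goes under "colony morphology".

Before I write "dimorphic", do I know that any colony began as one cell? Two organisms clinging together could survive all six streaks, so this is a suspected mixture. I will vortex a single colony at maximum speed for five minutes in buffer with sodium deoxycholate, then dilution-plate. The treatment is little tested, so I will compare dilute concentrations with plain buffer to check that both types survive. Descendants that breed true and fingerprint differently get separate entries. Genetically matched types that still regenerate both would support dimorphism. Meanwhile, I will write "purity unresolved".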